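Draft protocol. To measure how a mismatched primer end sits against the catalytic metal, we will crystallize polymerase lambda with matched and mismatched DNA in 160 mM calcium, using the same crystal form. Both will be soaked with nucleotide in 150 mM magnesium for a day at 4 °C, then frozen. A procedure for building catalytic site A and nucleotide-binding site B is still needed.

Comments. Packing differences would ordinarily be the first objection, but using one crystal form largely answers it.

The comparison also depends on a substitution made after growth. Such substitutions can be complete at one position and partial at the next, and the density then averages old and new occupants. Here calcium, at about 2.3–2.5 Å from oxygen, would lengthen distances expected to be 2.1 Å for magnesium. You might blame the mismatch for that stretch.

Site A can keep roughly 70–80% calcium through this soak, although the evidence is limited and the reason unknown. Neither magnesium at B nor extended primer shows that it has left. For each structure:

1. Start A at 0.7 calcium and 0.3 magnesium, with the sum capped at one and B-factors near those of the coordinating atoms.
2. Refine site B and any product fraction independently, using loose metal-distance restraints.
3. Repeat from different occupancies to check convergence.
4. Look for calcium in an anomalous map, trusting its absence only if sulfur or phosphorus peaks appear.
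5. Report approximate occupancies beside the distances. If the comparison requires pure magnesium, regrow without calcium.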